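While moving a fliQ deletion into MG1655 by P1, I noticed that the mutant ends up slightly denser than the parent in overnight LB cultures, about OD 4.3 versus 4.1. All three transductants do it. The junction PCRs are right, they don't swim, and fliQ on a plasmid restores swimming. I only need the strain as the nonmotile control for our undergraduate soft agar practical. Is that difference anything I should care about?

No, your strain is fine to use. A difference of about 5% is within the usual error of diluting and reading an overnight culture, although it may well be real here. Without FliQ, cells cannot assemble flagella and keep flagellin expression low, so they save resources that can go into a little more biomass.

Three transductants that agree, correct junctions and restored swimming on complementation are all the validation you need. Freeze one as your class stock and move on to the practical:

1. Pour tryptone soft agar (1% tryptone, 0.5% NaCl and 0.3% agar) the day before, and leave the plates lid side up. LB with 0.3% agar also works.
2. Have students stab fresh colonies of the parent and mutant halfway into the same plate, well apart.
3. Incubate without inverting at 30 °C for about 6 to 8 hours. The parent should form a spreading halo while the mutant stays at the stab.

Do one trial run to fit your timetable, because MG1655 stocks vary in how fast they swim. If students will read the plates the next day, try room temperature so that the parent doesn't overrun the control.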